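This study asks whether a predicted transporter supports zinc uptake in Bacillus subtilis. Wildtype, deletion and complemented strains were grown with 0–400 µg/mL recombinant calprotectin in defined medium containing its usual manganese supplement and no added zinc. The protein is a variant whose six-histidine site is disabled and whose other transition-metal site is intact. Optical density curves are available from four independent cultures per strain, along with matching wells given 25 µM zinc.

The existing dose series will serve as the primary comparison. Such comparisons can mislead when calprotectin withholds manganese along with zinc, because wildtype then suffers a shortage that its zinc transporter cannot fix. That case calls for excess manganese throughout the main series. Tight manganese binding, however, requires the six-histidine site. This variant sequesters zinc through its remaining site and leaves the medium's manganese available, so no repeat with extra manganese is needed.

We will first examine the raw curves. For each culture, relative growth will be the blank-corrected density at 10 hours divided by that of the same strain in the same medium without protein. Strains will be compared across doses, with independent cultures as replicates. An IC50 will be reported only where the fit converges.

Greater sensitivity in the deletion strain, reversed by zinc and by complementation, will count as support for a role in zinc uptake. Because calprotectin findings differ among laboratories, the analyst should verify both controls before accepting that conclusion.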